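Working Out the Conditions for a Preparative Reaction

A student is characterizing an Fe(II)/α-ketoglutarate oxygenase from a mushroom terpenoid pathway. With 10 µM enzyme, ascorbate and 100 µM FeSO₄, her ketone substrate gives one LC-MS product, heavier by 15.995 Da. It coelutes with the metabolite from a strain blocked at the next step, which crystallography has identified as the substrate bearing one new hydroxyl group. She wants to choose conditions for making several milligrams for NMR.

The product is an alcohol with just one added oxygen atom, and it already matches the pathway metabolite. The choice of conditions follows from how such a peak arises.

First, a chromatogram records what the enzyme made, as altered by anything else in the tube. Second, each enzyme molecule binds about one iron, so at least 100 − 10 = 90 µM remains outside the active sites, kept reduced by ascorbate. Third, this free Fe(II) can cleave an O–O bond, converting an endoperoxide into an isomer of the same mass. That is why a suspected endoperoxide-forming enzyme is first assayed on its copurified metal, with added iron reserved for a parallel comparison.

Here the third step has nothing to act on. Installing a peroxide bridge would add two oxygen atoms, or 31.990 Da, and neither the ketone nor the alcohol contains an O–O bond.

She should therefore keep the 100 µM FeSO₄, which helps keep the active sites filled, and scale up her existing reaction. She can then extract and purify the alcohol and record its spectra as usual.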